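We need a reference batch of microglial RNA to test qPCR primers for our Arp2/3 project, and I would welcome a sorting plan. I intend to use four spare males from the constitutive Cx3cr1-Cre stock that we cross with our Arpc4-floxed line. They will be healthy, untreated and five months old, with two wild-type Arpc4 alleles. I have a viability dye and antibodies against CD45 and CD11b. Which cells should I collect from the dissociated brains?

Collect the usual CD45-low, CD11b-high population. That gate falls short in adult mice whose Arpc4 was deleted during development by Cx3cr1-Cre, because their CD45-low brain cells split into CD11b-high and CD11b-low groups, and it misses the second. The split comes from the deletion. Your males carry Cre but have no floxed Arpc4 for it to remove, so their Arp2/3 complex is intact.

Exclude debris, doublets and dead cells, then plot CD45 against CD11b. Sort the CD45-low, CD11b-high cluster into lysis buffer and extract your RNA.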